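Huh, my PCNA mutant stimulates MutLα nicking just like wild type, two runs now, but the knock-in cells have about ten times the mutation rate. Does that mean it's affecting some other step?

It may well, but first I'd check that the nicking assay could see a partial defect. Tenfold is modest next to the hundredfold or more often seen with complete loss of mismatch repair, and saturating PCNA can hide that much. Titrate both proteins down until wild type gives about a third of its maximum, and compare early time points. Use RFC-dependent loading onto circular DNA, since low salt and manganese can bypass the normal requirements.

Also compare both proteins at 100 and 140 mM total KCl, counting storage buffers, or as high as wild type tolerates. Even an ordinary 100 mM can hide an activation defect in yeast Msh2-Msh6, possibly by stabilizing weak contacts. PCNA may not behave the same way, but if the mutant falls behind as salt rises, nicking is still a suspect.

If they still match, these are the possibilities I'd consider, likeliest first.

- The mutant may be less abundant or less stable on DNA in cells. Blot total and chromatin-bound PCNA, and check trimer stability by gel filtration or native gel.
- It may bind MutSα poorly. That interaction helps couple mismatch recognition to replication but can be largely dispensable in vitro. A pull-down alongside wild type would test it.
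- Excision or resynthesis could be affected. Try a complete repair assay with 3′ and 5′ nicked substrates, at the same salt concentrations as the nicking assay, and a Pol δ primer extension.
- The mutations may arise outside mismatch repair, through faulty replication or greater use of translesion polymerases. Increased PCNA ubiquitination and dependence on REV3 would support that.

The quickest clue is the mutation spectrum, so sequence the reporter from 20 to 30 independent mutants or use a microsatellite reporter. Mostly small indels in mononucleotide runs would point to mismatch repair, while substitutions with complex changes would suggest Pol ζ.

The more decisive test is to combine the knock-in with loss of MSH2 or MLH1. A rate well above the knockout alone means extra errors are being made, while a similar rate fits a mismatch repair defect, though a small additive effect could be hidden.

Before investing in that, confirm the rate in a second independent clone or a reverted line, if you haven't already, so you know it belongs to the PCNA mutation.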